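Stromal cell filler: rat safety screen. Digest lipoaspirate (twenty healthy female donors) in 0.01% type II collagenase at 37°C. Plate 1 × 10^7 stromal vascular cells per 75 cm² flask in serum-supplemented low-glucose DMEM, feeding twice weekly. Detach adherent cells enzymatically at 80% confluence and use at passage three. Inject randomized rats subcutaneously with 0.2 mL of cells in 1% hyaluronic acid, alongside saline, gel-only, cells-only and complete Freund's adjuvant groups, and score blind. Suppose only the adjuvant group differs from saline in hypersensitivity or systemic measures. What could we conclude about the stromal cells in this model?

We could conclude that passage-three stromal cells, alone or in hyaluronic acid, caused no detectable hypersensitivity or systemic toxicity in rats at this dose over the observation period. The adjuvant response shows that the screen could register a strong reaction, and the gel-only group shows that the carrier was also tolerated.

Fresh stromal vascular fraction contains many blood-lineage cells, so it is reasonable to ask whether the injected cells were really stromal. Most leukocytes do not adhere and are removed with feeding. Macrophages do adhere, but they divide little in this medium and detach poorly, while stromal cells multiply at every passage. By passage three, blood-lineage cells should be a few percent at most. There is also no adverse effect here to misattribute. To change the conclusion, that small remnant would have to completely suppress a reaction caused by the stromal majority, which is implausible.

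Record the stromal cell preparation as well tolerated on these measures, with or without the gel.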